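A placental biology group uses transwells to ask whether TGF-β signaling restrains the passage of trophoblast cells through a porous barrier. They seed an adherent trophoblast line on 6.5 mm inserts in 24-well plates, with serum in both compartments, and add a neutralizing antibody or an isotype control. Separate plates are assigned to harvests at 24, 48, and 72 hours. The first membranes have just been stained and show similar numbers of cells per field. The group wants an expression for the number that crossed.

Keep the lower wells and count the cells in them. The reason follows from where a cell can go after leaving a pore: it can stay on the underside, float in the medium, or settle on the floor. Call these totals U, S, and F. Ignoring division and death for now, the number that crossed is

N = U + D, where D = S + F.

If a fraction p detaches, staining sees only U = (1 − p)N. A rise in both N and p can therefore leave U unchanged. Long incubations with serum on top favor detachment, and the antibody may alter it, so p need not cancel between groups. It has no general value and must be measured.

To obtain each term, match serum between groups and do the following at every harvest.

1. Lift the insert gently, swab its top, stain it, and find the mean underside count per field, u.
2. Collect and pellet the lower medium. Count all its viable cells to obtain S.
3. Fix the floor with 70% ethanol and wash gently twice with PBS. Average about eight random fields at 100× to obtain f. If cells are sparse or clumped, image the entire floor and count F directly.
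4. With field area a in cm², calculate U = 0.33u/a and F = 1.9f/a. The constants are the membrane and floor areas, so simply adding u and f would underweight the floor about sixfold.
5. Report U, D, their sum, and the missed fraction, p = D/(U + D).

Steady U with rising D means more cells beyond the membrane. Falling U with a steady sum suggests weaker anchoring with unchanged crossing. If D is negligible in all groups, U suffices.

Finally, test the assumption about division and death. Check viability, and repeat with mitomycin C titrated to arrest these trophoblasts without killing them. Speed appears nowhere in this derivation, so assess it separately, for example by wound closure.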